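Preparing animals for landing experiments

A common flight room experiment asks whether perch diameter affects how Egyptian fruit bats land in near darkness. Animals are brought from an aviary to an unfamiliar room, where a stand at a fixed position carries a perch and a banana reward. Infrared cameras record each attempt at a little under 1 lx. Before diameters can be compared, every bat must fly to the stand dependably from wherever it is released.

The conditions under which an animal can perform a task are not always those under which it can learn it. Although these bats are nocturnal and echolocate, few or none may become reliable within a hundred trials if they begin in near darkness. The likely explanation is that they learn a room visually and later navigate it from memory.

Training therefore starts at about 28 lx. Allow free flight until the reward is found, with inaccessible banana elsewhere as an odor control. Next, give releases from varied positions, resting bats for three minutes after landings, until each attains 80% success on two successive days. Then reduce the light to the experimental level, keeping the stand exactly in place, and train until the same standard is regained. Landings that follow circling count as successes. Only then should the comparison begin.

This practice has a narrow evidence base, so keep individual learning curves to confirm that it works locally. It may not apply to less visual species, and it is unsuitable for studying learning without vision.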